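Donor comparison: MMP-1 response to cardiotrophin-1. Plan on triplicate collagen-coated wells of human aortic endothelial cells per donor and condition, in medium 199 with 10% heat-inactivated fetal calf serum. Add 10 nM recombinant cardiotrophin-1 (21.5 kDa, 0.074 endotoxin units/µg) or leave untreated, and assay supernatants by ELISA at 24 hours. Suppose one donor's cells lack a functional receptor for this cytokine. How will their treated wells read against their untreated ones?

Cardiotrophin-1 signals through a receptor complex containing gp130 and the LIF receptor. Without a functional receptor, any rise in MMP-1 would need another stimulus that differs between treated and untreated wells.

The obvious candidate is endotoxin in the recombinant protein, since endothelial cells respond to it through TLR4, helped by soluble CD14 and binding protein from serum. At 21.5 kDa, 10 nM corresponds to 0.215 µg/mL, which brings in about 0.016 endotoxin units/mL. At roughly ten units per nanogram, that is about 1.6 pg/mL. Appreciable endothelial activation generally takes something like hundreds of picograms to nanograms per millilitre, so the contamination would need to be roughly a hundredfold greater to become a plausible cause of MMP-1 secretion. The amount added is also comparable to, or below, what ordinary serum contributes.

Collagen and serum can themselves support MMP-1 production, and the cells secrete some constitutively. These influences set the baseline, which may differ considerably between donors, but they are shared by both sets of wells and cannot create a treatment difference.

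The receptor-deficient donor's treated wells should therefore read essentially the same as that donor's untreated wells, with a treated-to-untreated ratio near one. Both will probably contain measurable basal MMP-1 at 24 hours, but the cytokine-induced increase expected in responsive donors will be absent.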